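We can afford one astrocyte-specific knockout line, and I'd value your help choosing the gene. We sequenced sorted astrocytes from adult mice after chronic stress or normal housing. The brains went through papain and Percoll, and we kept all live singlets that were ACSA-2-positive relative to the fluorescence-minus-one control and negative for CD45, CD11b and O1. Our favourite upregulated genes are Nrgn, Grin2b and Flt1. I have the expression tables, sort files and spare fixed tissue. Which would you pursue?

Establish that these changes belong to astrocytes before ordering mice. Nrgn and Grin2b are abundant in neurons, and Flt1 in endothelium. Your gate included ACSA-2-intermediate events, which contribute RNA from both despite your exclusions. This holds even though adult neurons rarely survive dissociation.

1. Reopen each sort file and separate ACSA-2-high from intermediate events, using their different forward and side scatter as a guide.
2. Calculate the intermediate fraction for each mouse as intermediate events divided by all collected events.
3. Plot that fraction against housing group, your candidates, and log2 transcripts per million for Snap25, Syt1, Pecam1 and Tie1. If they rise together, sort composition may explain your hits, though correlation cannot prove it.
4. Most importantly, retest the candidates by qPCR in fresh high-only sorts, gated alike in both groups. Confirm that neuronal and endothelial markers are very low.
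5. Use your fixed tissue for in situ hybridisation alongside Aldh1l1, since strict sorting could miss a real response in dim astrocytes.

Choose a gene whose increase holds up in astrocytes. If none does, rebuild the shortlist from high-only libraries.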